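Why might two careful laboratories disagree while following one recipe? Immunologists who treat blood cells with alpha-1-antitrypsin may obtain a medium that suppresses an inflammatory signal, or one that does almost nothing. The outcome follows the commercial preparation, probably through a thiol group that some purification methods leave free.

Pharmacologists timing the breakdown of an aptamer, a short nucleic acid, can also reach opposite verdicts, because one bottle of human serum has far more nuclease activity than another. The mechanisms differ, but each recipe names a material without fixing the property that matters.

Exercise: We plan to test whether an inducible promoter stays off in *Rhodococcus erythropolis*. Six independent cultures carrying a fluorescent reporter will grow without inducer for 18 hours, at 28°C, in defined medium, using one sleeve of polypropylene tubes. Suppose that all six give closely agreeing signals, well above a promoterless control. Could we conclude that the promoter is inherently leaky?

Solution: All six repeats share one source of a material that touches the cells. Agreement under those conditions cannot separate the subject's behaviour from the source's influence. The sleeve is like a single antitrypsin preparation or a single serum, and the promoter, like the aptamer, might be rejected because of its surroundings. We could conclude only that it is active in these tubes.

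The suspicion has a specific basis. In *R. equi*, some plastic lots switch on vapA at a temperature that should keep it off, raising its mRNA about seventyfold over glass, while other lots do nothing. The cause is unknown, and other species need their own test. Split three glass-grown starters between glass and the polypropylene, matching fill, shaking and harvest phase, with promoterless controls in both. A signal that falls in glass would implicate the vessel, whereas one that persists would support leakiness. Keep uninduced references in glass unless the plastic lot matches it.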